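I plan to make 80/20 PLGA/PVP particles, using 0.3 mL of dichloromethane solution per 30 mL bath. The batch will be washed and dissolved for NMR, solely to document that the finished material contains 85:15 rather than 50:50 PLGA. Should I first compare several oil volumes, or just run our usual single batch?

Your small oil volume drives hardening hard, and a step pushed too far can undo its benefit. Blood spun too forcefully, for instance, gives slightly inflated readings of one plasma lipid, possibly from red cell leakage.

Here the casualty is pore size. Pores are submicron at your 1% oil, micron-scale at 2–2.5%, and small or absent from 3%, so staying below solvent saturation misses the peak.

But that only matters if the answer depends on structure. Dissolving the particles erases every pore, and pore size cannot turn one copolymer into the other. Run your usual single batch, dry it, and compare the lactide and glycolide integrals.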